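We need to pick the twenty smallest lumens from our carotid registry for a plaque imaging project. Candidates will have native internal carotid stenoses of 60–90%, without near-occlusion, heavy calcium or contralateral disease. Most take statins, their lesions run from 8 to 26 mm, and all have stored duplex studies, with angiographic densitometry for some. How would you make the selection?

You will be choosing the extremes of an indirect measure from a varied pool. Such a selection collects cases with any trait that boosts the measure, relevant or not. Vision researchers meet this when one way of sorting masked images scores best, probably just because its poorly seen images share an answer, so that seeing nothing becomes informative.

For you, the measure is Doppler velocity and the boost may come from length. Past about 7 mm, longer lesions can give higher velocities at equal area, though resistance would suggest otherwise and the cause is unknown. Taking the twenty fastest could exclude short, tighter stenoses.

Measure each complete narrowing, L, in millimetres in its longest diastolic view. Rank by estimated area, A = 0.31 × L/(PSV − 2.02) mm², with peak-systolic velocity in m/s. Review separately anyone near or below 2.02 m/s, where the formula fails. The estimates are rough and the effect hasn't appeared consistently across centres, so first check that this ranking matches your densitometry better than velocity does.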